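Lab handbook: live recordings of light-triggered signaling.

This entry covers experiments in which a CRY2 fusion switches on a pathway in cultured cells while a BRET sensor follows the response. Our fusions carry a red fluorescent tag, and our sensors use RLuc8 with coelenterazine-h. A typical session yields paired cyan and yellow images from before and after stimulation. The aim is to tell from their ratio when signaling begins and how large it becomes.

1. Stimulate once for 100 ms at 490 nm, filtering out wavelengths around 440 nm. This matters most. Light near CRY2's absorption peak can dim the luciferase for up to about two minutes, pushing yellow/cyan upward as though the sensor had responded.
2. Find and focus cells in the red channel, so that CRY2 stays off until you are ready.
3. Begin around 55 µW/cm² and find the smallest dose (irradiance × time) that reliably sends the tag to the membrane. This demonstrates activation without relying on BRET.
4. Pulse CRY2-free sensor cells identically, in substrate, and require a flat ratio. Cells kept dark cannot show what light does to the reporter.
5. View each channel separately, comparing any brief cyan dip with that control, since true responses lower cyan too.
6. If an actuator needs 440 nm, use minimal light and drop frames until the control recovers, because those frames are biased.

These settings have only limited support, from HeLa cells. Repeat steps 3 and 4 for any new cell line, luciferase, substrate, or photoreceptor.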